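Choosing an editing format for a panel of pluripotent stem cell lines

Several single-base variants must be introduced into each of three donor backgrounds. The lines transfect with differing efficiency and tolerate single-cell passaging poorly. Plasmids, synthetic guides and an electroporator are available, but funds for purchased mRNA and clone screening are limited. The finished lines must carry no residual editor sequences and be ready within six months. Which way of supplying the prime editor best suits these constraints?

I would use editor mRNA transcribed in-house, electroporated with the synthetic guides. It cannot integrate as a plasmid can, is gentler on stem cells and usually edits better, which means fewer clones to screen. One transcription kit costs much less than buying mRNA for the panel.

Make capped, polyadenylated PEmax mRNA from a T7 template, ideally with N1-methylpseudouridine, then treat with DNase and check its integrity. Start with about 1 µg mRNA, 90 pmol end-protected pegRNA and 60 pmol nicking guide per 200,000 cells in 20 µL. Optimise each donor's pulse with GFP mRNA, and recover cells in CEPT or a ROCK inhibitor.

Sequence the pools after three to four days and clone only once. At 20% edited cells, 24 clones should give several candidates. Below about 10%, repeat the electroporation, add MLH1dn mRNA or change the pegRNA first. Allow a month for setup, two for editing and cloning, and the rest for karyotyping, banking and repeats.

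If making mRNA proves impractical, use transient plasmid with brief puromycin enrichment, and screen clones for integration by PCR. Reserve piggyBac for a stubborn donor, since selection and excision add weeks of work. If you need it, drive a puromycin-linked editor with CAG, as CMV can perform poorly once integrated. Some clones resist excision, so treat the pool with excision-only transposase and thymidine kinase counterselection before cloning, then confirm removal in each clone by quantitative PCR.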